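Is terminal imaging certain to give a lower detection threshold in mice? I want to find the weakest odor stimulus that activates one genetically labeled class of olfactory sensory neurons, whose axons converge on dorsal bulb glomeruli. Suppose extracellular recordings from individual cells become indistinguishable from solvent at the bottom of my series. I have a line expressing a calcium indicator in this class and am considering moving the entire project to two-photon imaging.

A glomerulus gathers many similarly tuned axons, so an image of it samples many neurons at once. Combining them improves detection when their noise is partly independent.

But no, a lower threshold is not certain in your mice. The imaging advantage is known in Drosophila ab4a neurons responding to E2-hexenal, and only for one dilution, with genotype differing between methods. Pooling probably explains it, although amplification in the terminals or differences between preparations could too. It should not be assumed if few axons are labeled or their noise is strongly correlated.

With electrodes alone, your risk is mistaking a missed response for silence and setting the threshold too high. Compare the methods before committing.

1. Use the indicator line for both, so that genotype cannot explain a difference.
2. Choose three or four dilutions around the electrode threshold, plus solvent.
3. Match trial counts and stimulus delivery, paying attention to how odor reaches the epithelium in each preparation.
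4. Fix the baseline and response windows before collecting data.
5. Present the dilutions from weakest to strongest, with solvent trials interleaved.
6. For electrodes, average the change in firing across cells. For imaging, calculate ΔF/F, the fluorescence change divided by baseline fluorescence, and average over the whole glomerulus and the repeats.
7. Calculate confidence intervals for odor minus solvent across animals. Accept responses that exceed solvent and grow with concentration, and describe the rest as "not detected".

If a conclusion requires silence, back the electrode result with imaging or a postsynaptic recording at that dilution. If you later test a treatment, collect spike dose-response curves too, because terminal calcium can shift without a change in receptor sensitivity.

Adopt imaging for detection if it resolves weaker stimuli in this comparison. Otherwise, stay with your electrodes.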